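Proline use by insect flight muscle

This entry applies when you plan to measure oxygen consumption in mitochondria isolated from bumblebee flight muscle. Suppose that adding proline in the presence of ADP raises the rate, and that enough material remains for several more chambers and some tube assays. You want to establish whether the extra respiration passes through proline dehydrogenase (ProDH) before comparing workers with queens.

Most people would add one ProDH inhibitor, such as S-5-oxo, and dismiss the enzyme if nothing changed. That reasoning fails in isolated mouse mitochondria on 5 mM proline: 10 mM S-5-oxo inhibits liver but not detectably kidney, although both rely on ProDH. Tetrahydro-2-furoic acid (THFA) inhibits both. In bees, a similar false negative is a risk, and THFA is a starting point that must be checked.

1. Supply 5 mM proline and 2 mM ADP at your usual bee assay temperature (the mouse protocol uses 37 °C). Exclude glutamate plus malate, which can mask the response, and succinate, which can act synergistically with proline.
2. Add THFA in increments up to 10 mM, alongside vehicle. Lower ranges may miss an effect, because this inhibitor needs millimolar doses.
3. Test the same additions on succinate alone. Inhibition there warns of effects beyond ProDH.
4. If you want to use S-5-oxo, compare it with THFA, each at 10 mM, and vehicle in three preparations at your working proline concentration. Use fresh, pH-matched stocks so that acidity cannot mimic inhibition. Either compound is usable if both inhibit strongly and spare succinate respiration. If only THFA does, disregard S-5-oxo negatives.
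5. If respiration resists inhibition, assay ProDH with and without inhibitor, because the enzyme may still be working. Start from the mouse recipe of 0.25 mg mitochondria, 10 µg alamethicin, 1 µM cytochrome c and 10 mM proline in 50 mM phosphate, pH 7.4, held at 25 °C for 30 minutes.
6. To stop the reaction and detect its product, add 10% trichloroacetic acid (half the final volume) and fresh 0.1 M 2-aminobenzaldehyde in 40% ethanol (one-tenth the final volume). Read at 440 nm after 30 minutes, blanking without proline.

Treat unchanged respiration as evidence against ProDH only after demonstrating almost complete enzyme blockade under the same conditions. Otherwise, record the test as inconclusive.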